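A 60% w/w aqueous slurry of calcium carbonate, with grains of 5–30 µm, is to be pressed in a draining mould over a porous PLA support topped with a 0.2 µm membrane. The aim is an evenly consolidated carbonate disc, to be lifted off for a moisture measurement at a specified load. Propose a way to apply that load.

Model answer: Loss of solids with the water is no concern, since the smallest grains are far wider than the membrane's pores.

Squeezing a dense suspension while its liquid escapes does recall scaffold coating. There, particles must enter the pores while still mobile, and slow strokes fail, probably because the slurry dries out first. Hence that job calls for 100–200 mm/min.

Here, however, the product is the cake above the membrane, and nothing has to enter the support. This is ordinary drained consolidation, in which gradual loading lets water pressure dissipate and transfers the load to the grains. Advance at a conventional speed, such as 1 mm/min, hold the specified load until the plunger stops settling, remove the expelled water, then unload and weigh promptly.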